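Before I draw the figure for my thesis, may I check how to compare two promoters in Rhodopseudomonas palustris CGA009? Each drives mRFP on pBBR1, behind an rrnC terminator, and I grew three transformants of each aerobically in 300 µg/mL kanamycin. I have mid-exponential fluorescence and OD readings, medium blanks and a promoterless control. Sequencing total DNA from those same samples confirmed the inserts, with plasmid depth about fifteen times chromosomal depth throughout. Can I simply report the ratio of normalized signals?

Yes, the ordinary ratio is appropriate. Kanamycin becomes a problem in CGA009 when cultures grow with less than one plasmid per chromosome, as can happen with lacZ on pBBR1 or with mRFP on RSF1010. Low signal then reflects missing plasmid, which is why gentamicin is the usual recommendation for new builds. Your read depths show that these exact constructs were plentiful, and equally so, in the very samples you measured. You have no reason to change the marker or repeat the work.

Subtract the medium blank from both fluorescence and OD, then divide fluorescence by OD for each culture. Subtract the corresponding value for the promoterless control. Average any technical wells first, so that each transformant contributes one observation.

Plot all three points for each promoter and report the ratio of their geometric means. For uncertainty, calculate a Welch interval on the log values and convert it back to a ratio. In the legend, describe the result as relative population-average expression from pBBR1 during aerobic growth, and give the antibiotic concentration.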